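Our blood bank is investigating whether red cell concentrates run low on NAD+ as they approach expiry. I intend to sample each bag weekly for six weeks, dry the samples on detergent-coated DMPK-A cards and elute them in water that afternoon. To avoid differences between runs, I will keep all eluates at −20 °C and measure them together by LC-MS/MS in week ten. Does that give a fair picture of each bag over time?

It will only be fair if you stop enzyme activity before the tubes are stored. Elute with labelled internal standard in the water, immediately add 200 µL of acetonitrile per 100 µL, and then freeze. Switching to guanidinium-coated DMPK-B cards also protects the extracts.

Detergent coating is not enough. While spots tend to lose NAD+, water eluates from your cards can gain about half again over a couple of months at −20 °C, and those from untreated paper can more than double. Surviving enzymes probably form it from related metabolites. A depleted bag might look adequate. Your earliest samples would also wait longest, so a gain in the freezer could mimic a decline in the bag. Running everything together fixes neither problem.

Little is known about the timing of this rise, or its size in concentrates. Take several bags, including old ones, and assay extracts immediately and after your planned delays. Accept stored results between 85% and 115% of the initial ones. Check time on the card separately, and compare the full procedure with directly extracted concentrate.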